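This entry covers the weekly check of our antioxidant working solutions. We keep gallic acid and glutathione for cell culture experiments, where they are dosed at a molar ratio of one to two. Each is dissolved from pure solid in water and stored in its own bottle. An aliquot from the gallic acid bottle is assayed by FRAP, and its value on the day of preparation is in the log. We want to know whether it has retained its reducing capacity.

1. Confirm the label on the sampled bottle. Small thiols inflate FRAP when they are in the same reaction as a phenol, with a twofold excess roughly doubling the gallic acid response. Our glutathione is bottled separately and never enters this assay, so the routine reading is valid and needs no mercury masking or change of assay.
2. Make fresh gallic acid standards, because old ones could deteriorate alongside the working solution and hide a loss.
3. Dilute the aliquot into the standard range in triplicate. This avoids extrapolation and reveals pipetting scatter.
4. Add the same batch of fresh FRAP reagent to the samples, standards and a water blank, keeping the volumes identical so that their responses are comparable.
5. Measure at 593 nm after six minutes at room temperature. Consistent timing matters because the colour may still be increasing.
6. Subtract the blank, convert through the standard curve and correct for dilution. Divide by the logged starting value and multiply by 100 to obtain the percentage of reducing capacity retained.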